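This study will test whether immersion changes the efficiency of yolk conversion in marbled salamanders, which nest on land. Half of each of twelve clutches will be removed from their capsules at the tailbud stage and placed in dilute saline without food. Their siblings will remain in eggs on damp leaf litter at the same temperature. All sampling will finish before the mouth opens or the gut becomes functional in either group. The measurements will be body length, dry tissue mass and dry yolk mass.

Comparisons of this kind can mislead when the immersed animals are able to swallow. Microbes and debris may then add mass even though no food is offered, and the guts of both groups must be inspected before growth is assigned to yolk. Here, mouths and guts remain nonfunctional through the last sample, so we will use the ordinary yolk budget for the whole period.

1. We will sample each clutch on the day it is divided to establish starting tissue and yolk masses. Because weighing is destructive, these means will serve as the baseline for both treatments.

2. We will collect both groups at matched ages, recording length and developmental stage. All specimens will undergo the same preservation and handling.

3. We will remove any capsules and jelly, separate yolk from tissue, and dry both to constant mass. If individuals are too light to weigh reliably, we will pool equal numbers within each clutch, treatment and age.

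4. For each clutch and treatment, we will calculate tissue gain as final minus initial dry tissue mass, and yolk loss as initial minus final dry yolk mass. Efficiency will be tissue gain divided by yolk loss. The rate of yolk use will be yolk loss divided by elapsed time.

5. We will subtract the terrestrial value from the immersed value within each clutch and report the mean difference with its confidence interval. The clutch will be the unit of replication, and the final sample will provide the main comparison.

6. We will interpret rate and efficiency together. Greater yolk loss with a similar ratio will indicate faster use of reserves, while more tissue per unit of yolk lost will indicate more efficient conversion. Both may occur, and either can be reported as a difference in yolk use.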